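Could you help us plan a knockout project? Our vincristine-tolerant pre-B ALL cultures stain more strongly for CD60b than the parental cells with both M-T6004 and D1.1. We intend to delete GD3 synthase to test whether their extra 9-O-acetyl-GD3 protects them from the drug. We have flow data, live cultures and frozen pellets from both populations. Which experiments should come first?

The usual plan would equate brighter staining with more ganglioside and proceed to editing, but these antibodies also bind proteins. Pre-B ALL lysates yield numerous bands, including one near 100 kDa containing sialylated nucleolin and one near 75 kDa. Your increase could involve lipid, protein or both.

1. Before editing, compare 9-O-acetyl-GD3 in equal cell numbers by mass spectrometry of lipid extracts. Omit alkaline cleanup, which strips O-acetyl groups. This measurement tests your premise.

2. Blot both populations with both clones after lysis in 1% Triton X-100, pH 7.4. Protein-linked 9-O-acetyl sialic acid can survive the gel and transfer. Your bands may differ, since the known pattern rests mostly on one line.

3. Immunoprecipitate nucleolin and probe with each clone. Such binding is established only for M-T6004. Identify other changing bands by mass spectrometry.

4. Expose replicate strips to active 9-O-acetylesterase, inactive enzyme or buffer before antibody probing, because the O-acetyl dependence of this binding remains untested.

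If the lipid is elevated, proceed with the knockout and verify its loss chemically. If only protein signals rise, investigate those carriers first.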